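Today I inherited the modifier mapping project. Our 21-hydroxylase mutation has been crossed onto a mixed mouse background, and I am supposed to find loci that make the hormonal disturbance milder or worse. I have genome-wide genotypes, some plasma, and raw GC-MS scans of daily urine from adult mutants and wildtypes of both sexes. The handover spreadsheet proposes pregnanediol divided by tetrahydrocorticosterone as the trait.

Any locus I find will depend on that trait, and the ratio breaks down in males. Their tetrahydrocorticosterone is undetectable regardless of genotype, so I would be dividing by whatever number I substituted for a missing peak. I will keep it as a secondary trait for females.

The numerator is a guess from human metabolism. It might carry information, but mice add more hydroxyls to their surplus progesterone. The product known to distinguish mutants of both sexes is tetrahydroprogesterone with three further hydroxyls, thought to sit at 6, 11 and 16. That is what I should extract.

For methyloxime-trimethylsilyl derivatives, I will start from the calculated ions at m/z 683, 652 and 562 and require enrichment over same-sex wildtypes. I will exclude the isomer tetrahydrocortisol by full spectrum and retention index, then integrate a clean observed ion for a semiquantitative daily output.

This marker is not validated for grading severity or for mixed backgrounds. I will map it, accounting for sex, only after checking it against plasma progesterone in our mutants.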